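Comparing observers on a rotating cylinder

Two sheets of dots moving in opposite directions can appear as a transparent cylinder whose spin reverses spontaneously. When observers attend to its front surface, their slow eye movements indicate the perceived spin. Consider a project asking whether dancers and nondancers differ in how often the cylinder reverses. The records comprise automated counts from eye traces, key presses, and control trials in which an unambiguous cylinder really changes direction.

Reversal rates taken from optokinetic nystagmus tend to be compressed, with slow switchers reading too high and fast switchers too low. Because observers remain in roughly the right order, correlation with reference counts can still reach 0.9. Simply subtracting group means probably understates the difference.

One explanation is that the detector finds a fraction h of true reversals and adds f spurious ones per minute. If it finds three quarters, a quarter of the group gap disappears. This happens even when long and short percepts are missed equally, so inspect the missed events before shortening any filter.

To recover the scale, regress eye rate on reported rate across slow and fast observers in each group. Take h from the slope and f from the intercept, confirming both on the unambiguous trials, since noisy reports also reduce slopes. Calculate (measured rate − f)/h and present it beside the raw rate. Pool calibrations only if errors and tracking quality are similar, as surplus false alarms in the faster group can exaggerate the difference.

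This account rests on limited rivalry evidence. Confirm that corrected rates match reference rates in held-out observers.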